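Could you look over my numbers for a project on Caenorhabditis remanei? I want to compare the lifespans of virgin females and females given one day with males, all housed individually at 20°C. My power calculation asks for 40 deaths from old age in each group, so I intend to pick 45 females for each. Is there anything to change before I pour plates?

Adding a tenth for losses assumes nearly every female dies of old age. In spermless C. elegans, only 40–45% do: over half of virgins rupture at the vulva, and about half of briefly mated females die from internal hatching. Results differ between labs, and your species may behave differently, so treat this as a reason to check.

Provisionally budget 40/0.40 = 100 per group. First follow about 30 per group until death, recording causes. Then start 40 divided by each group's fraction dying of old age, plus a safety margin.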